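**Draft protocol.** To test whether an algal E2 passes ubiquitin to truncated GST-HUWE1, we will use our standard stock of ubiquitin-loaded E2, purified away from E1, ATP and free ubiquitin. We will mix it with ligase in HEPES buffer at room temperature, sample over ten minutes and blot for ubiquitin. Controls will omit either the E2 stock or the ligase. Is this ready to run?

**Comments.** Leaving out a whole component often confuses being needed with performing the reaction. In a complete ubiquitination mixture, this ligase can generate a smear even with an unchargeable E2 variant, although the no-E2 lane is blank. Such assays need a dead E2 and separate proof of charging.

That false positive requires a supply of ubiquitin that bypasses the E2. Your tubes have none. All their ubiquitin arrives attached to the E2, and any released by hydrolysis cannot be reactivated without E1 and ATP. Ubiquitin joined to the ligase must therefore have come from the E2. Go ahead.

1. Start the reaction and both controls together.
2. Stop timed samples in nonreducing buffer.
3. Look for loaded E2 declining as ubiquitin appears on the ligase.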